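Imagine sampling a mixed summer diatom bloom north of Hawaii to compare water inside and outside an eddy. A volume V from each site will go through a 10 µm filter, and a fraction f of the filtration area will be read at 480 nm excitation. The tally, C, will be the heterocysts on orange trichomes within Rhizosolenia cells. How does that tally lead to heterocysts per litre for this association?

Let the water contain H hosts per litre. A fraction p is occupied, with a mean of m heterocysts per occupied host. The concentration sought is therefore N = H × p × m.

If hosts are retained and evenly spread, the scanned area holds about N × V × f heterocysts. Only a fraction d is recognised, so the expected tally is C = N × V × f × d.

The usual calculation takes d as one. That can fail in bloom-forming Hemiaulus, where informal observations of H. hauckii show that the symbiont can be red and invisible on filters. There d can approach zero while p is nearly one, however well symbionts show in neighbouring species. Such empty-looking hosts call for gently crushing live cells on glass and seeking trichomes with heterocysts of any colour.

This tally concerns Rhizosolenia, whose orange Richelia is rightly counted directly on filters. No correction for hidden symbionts is needed. Calculate N = C / (V × f) at each site and compare the values.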